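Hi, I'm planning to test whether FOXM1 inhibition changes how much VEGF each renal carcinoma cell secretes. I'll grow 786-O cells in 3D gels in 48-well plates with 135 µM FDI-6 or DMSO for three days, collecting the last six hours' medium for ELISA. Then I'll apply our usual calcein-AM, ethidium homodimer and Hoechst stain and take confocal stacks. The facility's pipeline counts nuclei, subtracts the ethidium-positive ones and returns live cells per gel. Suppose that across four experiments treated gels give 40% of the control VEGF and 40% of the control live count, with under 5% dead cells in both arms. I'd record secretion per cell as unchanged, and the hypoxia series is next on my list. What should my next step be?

Dividing 40% of the VEGF by 40% of the live count gives unchanged secretion, provided both numbers mean the same thing in each arm. Four experiments make chance less worrying, but would repeat any systematic error.

The six-hour collection sits close to the count, so earlier differences in growth should hardly distort it. With under 5% dead cells, leakage and errors in the ethidium subtraction should be small. The gel could retain some VEGF, but matching gels should retain roughly similar fractions.

The denominator is less secure, because the pipeline counts nuclei and calls them cells. FOXM1 drives genes needed for mitosis and cytokinesis, and three days of strong inhibition could leave cells with two nuclei, or lobed nuclei that the software splits. Those cells would retain calcein and exclude ethidium, so good viability offers no reassurance. The error would also fall mainly on the treated arm.

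It could be large enough to change your conclusion. If treated cells averaged one and a half counted nuclei against one in controls, the true cell number would be about 27% of control, and secretion per cell would be up by half. That is only an illustration, but so far your result would support unchanged VEGF per counted nucleus. The hypoxia series would inherit the same ambiguity.

Fortunately, the calcein channel already outlines the cell bodies, so you can settle this without growing anything.

Your next step should be to reopen the stacks and, blind to treatment, compare the pipeline's nuclear count with calcein-defined cells, scoring about a hundred clearly separable cells per arm in each experiment through their full depth. If nuclei per cell match, record secretion as unchanged and start hypoxia; otherwise, correct the denominator first. I cannot say that multinucleation has occurred, but I am confident it is plausible enough with this target to justify an afternoon before you write down the conclusion.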